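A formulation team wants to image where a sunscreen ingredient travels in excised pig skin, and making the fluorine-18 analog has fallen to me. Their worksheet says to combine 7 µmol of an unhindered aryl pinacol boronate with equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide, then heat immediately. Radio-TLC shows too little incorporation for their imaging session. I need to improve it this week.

Most people would weigh out extra boronate, but that leaves the mixing sequence untouched, and changing it might nearly double incorporation with the same amount. I'll hold the boronate back while the dissolved fluoride and copper stir together at room temperature for 5 minutes. Then it can go in, followed by 10–15 minutes at 110 °C. The unproven idea is that copper needs to bind fluoride first. Since the evidence is slim, I'll check repeated runs against the worksheet version, and only afterward reconsider the loading.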